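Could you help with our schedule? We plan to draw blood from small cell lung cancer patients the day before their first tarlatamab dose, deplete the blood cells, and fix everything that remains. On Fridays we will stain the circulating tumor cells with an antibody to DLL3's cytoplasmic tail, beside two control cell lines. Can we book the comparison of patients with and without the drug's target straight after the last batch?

Your groups would rest on detecting one part of a molecule, when what matters is another part. A narrow detector overlooks variants that lack its recognition site, and the result looks perfectly clean. In the cattle bacterium Mycoplasma bovirhinis, primers designed from the reference strain miss a divergent second version of a gene. A mutation linked to poor antibiotic susceptibility often lies only there, so isolates look more susceptible than they are.

Your control lines are like that reference strain: they say nothing about the versions that a patient makes. Tarlatamab binds outside the cell, so someone with an unusual tail could land in your "without target" group and then respond, suggesting that the drug works without DLL3.

Altered tail splicing can apparently do just this, leaving abundant tumor cells unstained in a responsive cancer. The evidence is thin and the frequency unknown, but fixing everything would make it hard to check.

Split each pretreatment sample on the day, reserving cells for RNA and a second stain. Then schedule a follow-up round before the analysis. Wherever plentiful cells are negative, stain the extracellular domain, ideally without permeabilization, and sequence the tail-encoding region of the transcript beside a control that stains positive. Surface staining with altered splicing would support a false negative, while two negative stains with little transcript would support low expression. Until that round is finished, enter those patients as "cytoplasmic epitope not detected".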